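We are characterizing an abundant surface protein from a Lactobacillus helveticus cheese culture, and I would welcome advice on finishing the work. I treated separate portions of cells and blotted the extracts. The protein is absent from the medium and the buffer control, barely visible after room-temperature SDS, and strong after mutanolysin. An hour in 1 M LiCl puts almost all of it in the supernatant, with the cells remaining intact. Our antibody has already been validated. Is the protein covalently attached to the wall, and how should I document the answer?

Most people would first look at which wash removes the protein and call it non-covalently bound if one does. That is the right approach here.

Fractionation becomes ambiguous when a protein resists both detergent and salt and emerges only after wall digestion. Tight binding or trapping can then pass for a covalent link, and a claim of anchoring needs a sortase-null strain, a sorting-motif mutant or chemical evidence. Your protein comes off intact cells in LiCl, which does not cleave bonds to peptidoglycan. You can therefore finish with the usual extraction figure.

1. Grow fresh replicate cultures to the same stage, record their optical densities, and retain a sample of each medium.
2. Divide the cells as before. Use buffer alone, 1 M LiCl for one hour at 42 °C, 0.5% SDS for 90 minutes at 25 °C, and mutanolysin in 0.5 M sucrose containing protease inhibitors.
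3. Spin down each portion and collect the supernatant. Keep the salt-washed cells as well, so that you can show how little protein remains on them, and record cell integrity as you did previously.
4. Multiply optical density by culture volume to obtain cell equivalents, and put the same amount in every lane.
5. Probe the samples together, placing the buffer and LiCl lanes next to each other so that readers can see that release depends on the salt.

The faint SDS band does not conflict with this interpretation, because detergent and salt disrupt different interactions, and release by either is enough. The strong mutanolysin band also fits. Those cells had not been stripped with salt, so the protein came free when the wall holding it was digested.

You can write, "The protein was extracted from intact cells with 1 M LiCl, indicating that it is non-covalently associated with the cell surface." That statement requires no new mutants or mass spectrometry.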